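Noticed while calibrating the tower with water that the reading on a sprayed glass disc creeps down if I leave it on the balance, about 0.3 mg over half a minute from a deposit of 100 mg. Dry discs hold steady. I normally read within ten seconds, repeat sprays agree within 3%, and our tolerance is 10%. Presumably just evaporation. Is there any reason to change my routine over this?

No, your routine is fine. A steady fall with wet discs and none with dry ones is just what evaporation looks like.

At 0.3 mg per half minute, you lose about 0.1 mg in ten seconds, or 0.1% of the deposit. That is a thirtieth of the spread between repeat sprays and a hundredth of your tolerance, so it needs no correction. Keep reading within ten seconds and carry on with the calibration.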